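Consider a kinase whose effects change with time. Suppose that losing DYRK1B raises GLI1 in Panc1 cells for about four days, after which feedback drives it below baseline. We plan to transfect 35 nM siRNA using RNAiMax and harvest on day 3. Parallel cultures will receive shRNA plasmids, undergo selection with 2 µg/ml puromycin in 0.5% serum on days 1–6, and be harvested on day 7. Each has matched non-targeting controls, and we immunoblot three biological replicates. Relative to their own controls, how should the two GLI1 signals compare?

We expect GLI1 to be above its control on day 3 and below its control on day 7, since the harvests fall on either side of the reversal. Because we change the knockdown method along with the duration, we should ask whether the method could set the direction instead. For that, one reagent would have to fail to deplete DYRK1B, act several days late, or have an off-target effect large enough to override the response. Both methods use the same RNA interference machinery and usually lower the protein within roughly one to two days. The siRNA cells will thus be well inside the early phase, while the selected shRNA cells will have had about five or six days of depletion. Lipid, puromycin and low serum are each shared with the relevant non-targeting control, and nothing here points to a dominant off-target effect. The methods may affect the size of each change, but we should still see increased GLI1 with siRNA on day 3 and decreased GLI1 with shRNA on day 7.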